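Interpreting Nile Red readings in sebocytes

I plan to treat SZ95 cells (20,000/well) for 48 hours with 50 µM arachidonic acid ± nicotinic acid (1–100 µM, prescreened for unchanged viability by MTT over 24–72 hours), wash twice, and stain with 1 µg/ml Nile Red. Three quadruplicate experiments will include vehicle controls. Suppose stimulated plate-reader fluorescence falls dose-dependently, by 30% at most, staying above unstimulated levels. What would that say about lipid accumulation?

Nile Red was established as a stain for intact cells containing lipid droplets, and it relies on the dye reaching those droplets and fluorescing strongly in their hydrophobic interior. Arachidonic acid-stimulated SZ95 cells fit that description well, since they store abundant neutral lipid. Membranes also stain, but at redder wavelengths, so reading at about 485 nm excitation and 565 nm emission favours the droplets. Nicotinic acid is water-soluble, does not absorb appreciably there and is largely washed away, making optical interference unlikely.

A plate reader also assumes comparable cell numbers between wells. Could nicotinic acid cause early death that MTT misses? Early apoptotic cells can still reduce MTT, but they generally keep their droplets too. To explain your result through cell loss, up to roughly a third of the cells would have to disappear or wash off. Death on that scale by 48 hours should show in an MTT screen extending to 72 hours, and these concentrations of nicotinic acid are ordinarily well tolerated.

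The remaining possibility is toxicity specific to the combination, if your prescreen omitted arachidonic acid, which can itself push sebocytes towards apoptosis. Its own effect is shared by your stimulated control, however, and there is little reason to expect nicotinic acid to amplify it substantially. A look at the monolayers after washing would reveal losses of the required size.

I would therefore read your result as a dose-dependent, partial suppression of arachidonic acid-induced lipid accumulation at non-cytotoxic concentrations, specifically of neutral lipid if you use the settings above. Report the 30% as a fall in fluorescence, noting that the fraction of the induced increase removed is larger. For example, if stimulation doubles the signal, it removes 60% of that increase. The stain measures stored lipid, so it leaves open whether uptake, synthesis or breakdown changed.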